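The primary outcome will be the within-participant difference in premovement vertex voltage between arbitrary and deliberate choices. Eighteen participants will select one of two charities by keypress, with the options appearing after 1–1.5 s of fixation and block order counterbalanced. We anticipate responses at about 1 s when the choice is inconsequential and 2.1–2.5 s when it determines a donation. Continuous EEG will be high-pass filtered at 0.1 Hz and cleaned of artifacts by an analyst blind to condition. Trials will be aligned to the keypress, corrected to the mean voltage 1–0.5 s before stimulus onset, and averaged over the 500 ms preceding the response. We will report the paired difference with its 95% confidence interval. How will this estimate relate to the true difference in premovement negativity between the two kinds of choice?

The centre of the baseline will precede the centre of the measurement window by about 1.5 s in arbitrary trials and 2.6–3.0 s in deliberate trials, so we considered whether the longer gap could let drift create a difference. To do so, drift would need a consistent direction across trials and participants. Electrode and skin potentials generally wander without regard to trial timing, and the high-pass filter removes steady trends. What remains will average towards zero, making deliberate trials somewhat noisier, which the confidence interval will reflect. Brain activity that builds consistently between stimulus and response is part of the voltage we intend to measure. Placing the baseline before the stimulus also keeps it clear of that activity in both conditions.

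We will therefore read the paired estimate as the difference in premovement negativity within the recorded frequency band, with no appreciable bias from the unequal baseline gaps. An interval excluding zero will indicate a difference between the two kinds of choice, and its limits will give the plausible size.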